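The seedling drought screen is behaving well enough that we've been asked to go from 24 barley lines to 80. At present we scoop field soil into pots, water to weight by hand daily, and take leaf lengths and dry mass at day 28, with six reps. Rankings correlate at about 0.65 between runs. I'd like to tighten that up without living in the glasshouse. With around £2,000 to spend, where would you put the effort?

I'd put it into uniform pot filling first, since scooping varies both water supply and soil strength.

1. Spend about £500 on help to sieve and mix one soil batch, then pack equal masses to a fixed height, around 1.2 to 1.3 g/cm³ dry.
2. Put £600 into a balance, barcode scanner and dosing pump, since 960 pots (assuming two treatments) take four hours daily at 15 seconds each.
3. Allow £200 for bead mulch to cut evaporation. Sow three size-graded seeds and thin to one.
4. Keep £700 for watering help.

Run three staggered batches, each with all 80 lines and two reps per treatment in incomplete blocks, using pretreatment leaf length as a covariate. If time is still tight, screen with four reps and retest the best and worst ten.

Even loose soil can harden enough on drying to stunt leaves, so rankings may partly reflect root impedance. Borrow a small penetrometer, and if dry pots reach roughly 0.75 MPa, retest the extremes in drying vermiculite, which stays soft, before claiming tolerance of water shortage.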